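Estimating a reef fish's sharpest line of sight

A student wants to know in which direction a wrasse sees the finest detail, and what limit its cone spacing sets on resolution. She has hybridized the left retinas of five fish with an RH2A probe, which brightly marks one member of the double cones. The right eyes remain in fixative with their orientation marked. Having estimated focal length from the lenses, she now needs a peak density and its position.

Both inputs should come from the right eyes, mounted without hybridization. Hybridization appears to remove photoreceptors, even where the survivors label well. A lowered peak understates resolution, and uneven loss can move the peak and hence the inferred line of sight.

The left retinas serve to establish identity. Compare fluorescence with brightfield in intact patches from every region, confirming that virtually every double cone has one positive member. Then mount each right retina photoreceptor side up and count double-cone pairs by shape, using an optical fractionator with about 200 systematic random sites. Aim for a coefficient of error below 0.1, and sample more finely near the peak. Divide counts by frame area and smooth with a Gaussian kernel matched to the grid spacing.

For a square array with each pair treated as one sampling unit, the limit in cycles per degree is (πf/180) × √D/2, where f is focal length in mm and D is peak pairs per mm². The line of sight runs from that peak through the lens centre.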